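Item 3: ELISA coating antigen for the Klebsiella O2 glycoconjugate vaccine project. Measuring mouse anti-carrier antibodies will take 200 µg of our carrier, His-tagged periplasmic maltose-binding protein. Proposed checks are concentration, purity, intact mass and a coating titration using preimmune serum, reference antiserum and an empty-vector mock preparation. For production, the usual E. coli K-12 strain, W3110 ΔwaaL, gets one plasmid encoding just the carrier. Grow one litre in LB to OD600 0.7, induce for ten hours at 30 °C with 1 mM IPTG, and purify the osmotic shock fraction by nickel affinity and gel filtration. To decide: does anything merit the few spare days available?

A cell in this flask receives one plasmid and, at induction, starts exporting maltose-binding protein to its periplasm. Could the protein pick up a sugar there that would let anti-O2 antibodies masquerade as anti-carrier antibodies? It would need both the Klebsiella glycan genes and a transferase to attach their product, and neither is supplied. The waaL deletion prevents ligation of glycans to the lipid A core, but does not itself redirect them onto protein. The carrier should remain unglycosylated, which intact mass will confirm.

Then come ten hours at 30 °C, the later ones in stationary phase. Some protein may leak into the medium, retain its signal peptide or get clipped. Does that threaten the supply? Maltose-binding protein is a stable native resident of this compartment, and a litre ordinarily gives milligrams. Even poor recovery should cover 200 µg, while the purity and mass measurements would expose faulty processing.

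During osmotic shock, the carrier leaves alongside other periplasmic proteins and some outer membrane fragments. The host's own maltose-binding protein has no tag and should wash off the nickel column. A few host proteins and some lipopolysaccharide may survive both columns, and mice given an E. coli-made vaccine could recognise them. But that lipopolysaccharide carries no O2 antigen, and the empty-vector preparation is already there to reveal host-derived background.

Finally, the protein sits on polystyrene, where it may partly unfold or bury an epitope before meeting serum. The titration with reference antiserum tests whether enough remains recognisable, and preimmune serum shows nonspecific binding. Antibodies against the His tag could bind too, but the tag is part of the stated carrier. At a typical 100 ng per well, the batch would coat about twenty plates.

Each plausible failure along this route is either excluded by the construct or visible in a measurement already planned. Nothing merits the spare days, so make the antigen as proposed.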